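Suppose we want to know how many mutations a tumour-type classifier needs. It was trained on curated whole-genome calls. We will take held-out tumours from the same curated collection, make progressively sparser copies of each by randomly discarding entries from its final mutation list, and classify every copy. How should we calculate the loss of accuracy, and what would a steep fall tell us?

Begin with how a mutation list is made. Sequencing yields reads, a caller proposes variants, and quality filters divide the proposals into a passing set P and a failing set F. A curated list comes from P, whereas an unfiltered list contains both P and F.

A classifier trained on curated lists loses substantial accuracy when F is included. The loss need not be spread over many kinds of error, because one substitution in one context can cause most of it. When F is present, we therefore compare accuracy on P, on P plus F, and on P plus F with one class of failed call removed.

Now follow the copies in this experiment. Each starts as a final curated list, and the only operation is deletion. No reads are resampled and no variants are called again. Every copy is thus a subset of P, and F is empty at every level. The three inputs above would be identical, so failed calls cannot explain any fall. The ordinary thinning curve is what we need, and it follows in five steps.

1. Fix the model and classify the N intact tumours. The baseline A(1) is the number correct divided by N.
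2. Choose a retained fraction q, and keep each mutation independently with probability q. A tumour with M mutations keeps qM on average.
3. Encode and classify the copies just as you did the originals.
4. Repeat with fresh random draws and average the accuracies to obtain A(q). The loss is A(1) − A(q).
5. Repeat across values of q. Obtain intervals by resampling whole tumours, since copies of one tumour are not independent.

A steep fall shows that this model copes poorly with having so few mutations. Plot accuracy against the number retained for each cancer type, and set the minimum where accuracy meets your requirement.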